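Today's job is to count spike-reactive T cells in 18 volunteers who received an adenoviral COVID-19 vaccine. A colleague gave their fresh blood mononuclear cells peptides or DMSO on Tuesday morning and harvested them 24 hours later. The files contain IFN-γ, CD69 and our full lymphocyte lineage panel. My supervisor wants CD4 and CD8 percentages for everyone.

Most people would gate CD4 and CD8, count CD69+IFN-γ+ events and subtract DMSO. Here I would overcount that way. After a day, IFN-γ from real responders has recruited mucosal-associated invariant T (MAIT), γδ and NK cells, which can outnumber them. These recruits express CD69 and stay quiet in DMSO, so both safeguards fail.

I will take live CD3+ singlets, drop TCRγδ+ cells and Vα7.2+CD161-high MAIT cells, and only then gate CD4, CD8 and IFN-γ, treating DMSO identically before subtracting. Next time I will request an eight-hour stimulation.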